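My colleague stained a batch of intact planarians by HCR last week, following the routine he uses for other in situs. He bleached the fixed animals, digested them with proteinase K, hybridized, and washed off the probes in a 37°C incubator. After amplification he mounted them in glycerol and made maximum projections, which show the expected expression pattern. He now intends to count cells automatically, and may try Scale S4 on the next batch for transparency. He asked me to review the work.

The projections cannot show that these stacks are countable, because bright superficial cells can cover a faint interior. Digestion lets label penetrate, but it offers at most a slight rise in brightness, so deep cells may be stained and still escape segmentation.

I would repeat the staining with DEEP-Clear S1 in place of the enzyme. Thirty minutes at 37°C, between bleaching and prehybridization, gives a marked improvement in both interior coverage and signal per cell. There is no advantage in using the enzyme as well.

The incubator washes are also expensive, as they leave only about a third of the signal obtainable at room temperature. He should wash at roughly 23°C, four times for half an hour. Since that relaxes stringency, he needs a no-probe control and a biological negative, such as irradiated animals for a stem cell marker.

He should keep glycerol, at 80%, and abandon Scale S4, which abolishes HCR fluorescence.

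This preparation has not been widely tested, and better images do not prove accurate counts. Before reporting numbers, he should examine intensity by depth at unchanged settings and score the deepest relevant sections manually.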